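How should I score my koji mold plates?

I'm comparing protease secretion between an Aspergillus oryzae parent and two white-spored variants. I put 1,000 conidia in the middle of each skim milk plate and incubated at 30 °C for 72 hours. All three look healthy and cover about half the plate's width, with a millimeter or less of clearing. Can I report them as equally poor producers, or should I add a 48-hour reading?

Don't report that yet. Draw around each colony on the bottom of the dish, take a photo, bag the plates against drying, and put them all at 4 °C for seven days.

A. oryzae can grow over its halo as fast as the halo forms, so good and poor producers may look alike straight from the incubator. At 48 hours you may just get a smaller colony that hasn't made much enzyme. In the fridge, growth essentially stops, but the protease from those first three days keeps diffusing and breaking down milk protein. That lets the clearing emerge past the edge.

On day 10, measure the diameters of the colony (C) and the clearing (H). Give both, plus the halo width, (H − C)/2. Use the same timing for all three strains, because halos keep developing.

Check that the colonies haven't crossed your pen lines, and ideally include a known producer and an uninoculated plate, which should stay cloudy. A week is a workable choice with limited evidence behind it, and I wouldn't trust small differences. Back up anything important with a supernatant assay at the pH and temperature you care about.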